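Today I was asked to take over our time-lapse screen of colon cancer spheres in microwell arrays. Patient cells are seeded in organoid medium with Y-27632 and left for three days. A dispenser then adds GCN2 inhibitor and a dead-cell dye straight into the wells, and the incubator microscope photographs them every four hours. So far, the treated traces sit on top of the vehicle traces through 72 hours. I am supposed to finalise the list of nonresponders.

Nobody changes the medium, so the seeding Y-27632 is still there at dosing. It can block the core death we are watching for, however often we take pictures. For now I must label these patients undetermined.

I will wash the formed spheres, restore Y-27632 to half, and give each half drug or vehicle. Microwells that share medium must share a condition. The vehicle movies will tell me whether withdrawal harms, shrinks or loosens the spheres. Rich medium can stay, since compact spheres deprive their own centres.

For cores and rims at 72 hours, I will take integrated dye density minus area times mean background, then subtract the matching vehicle. Extra death only after washout would mean masking, and I would confirm apoptosis with cleaved PARP. I need that direct check because the evidence is slim and other labs' findings vary.

Killing probably requires intact TP53, so I need genotypes and a responsive wild-type control. For persistent negatives, I will test blockade of starvation-induced ATF4. Glutamine restriction stays exploratory, with labs divided between killing and protection.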